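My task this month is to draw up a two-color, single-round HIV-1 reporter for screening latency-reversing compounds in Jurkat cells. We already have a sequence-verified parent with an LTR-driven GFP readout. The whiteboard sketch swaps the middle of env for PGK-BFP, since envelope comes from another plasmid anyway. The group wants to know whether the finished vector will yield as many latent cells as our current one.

That sketch puts a promoter cassette in the tat/rev intron. It could drain Tat and Rev, leaving me screening against silence I built myself. I will put PGK-BFP after both second coding exons, give up Nef, and disable env separately.

Latent yield also drops with increasing inoculum, so I will titrate both vectors and compare the GFP-negative share of transduced cells at equal total infection.

Reports on placement conflict. Before screening, I will transfect my construct beside its parent and compare spliced tat/rev RNA, normalized to gag.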